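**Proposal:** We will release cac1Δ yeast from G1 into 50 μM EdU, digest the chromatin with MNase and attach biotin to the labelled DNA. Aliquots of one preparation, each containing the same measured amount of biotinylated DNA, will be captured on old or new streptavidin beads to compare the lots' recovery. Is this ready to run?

**Review:** A label supplied to living cells can disturb the process it records. Here it may well do so, since this dose, though tolerated by wild type, can activate the checkpoint and severely impede replication in cac1Δ. A maturation comparison would call for an isotope shift and CsCl gradients in both strains.

To bias your answer, however, the disturbance would have to differ between the things compared, or be reported as normal biology. Both bead lots receive the same purified material in known amounts, so the cells' history cannot favour either. Keep the EdU, run the captures as planned, and report each lot's recovery as a fraction of input.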